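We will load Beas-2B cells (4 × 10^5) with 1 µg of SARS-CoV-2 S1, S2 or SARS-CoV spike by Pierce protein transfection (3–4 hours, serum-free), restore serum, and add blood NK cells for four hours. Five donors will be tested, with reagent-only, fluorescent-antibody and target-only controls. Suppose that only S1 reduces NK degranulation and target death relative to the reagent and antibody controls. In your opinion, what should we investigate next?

I would next investigate whether S1 changes the NK-regulating ligands on the Beas-2B surface, starting with HLA-E and its inhibitory receptor, CD94/NKG2A.

Reduced degranulation together with reduced killing suggests that the NK cells are being activated less. If the targets had merely become resistant to granzymes, degranulation should be preserved. HLA-E is a good first candidate because its surface expression depends on peptide loading, and protein delivered to the cytosol can be processed into peptides within the roughly seven to eight hours available.

Could the delivery procedure itself explain the result? Transfection reagent and serum withdrawal can alter target cells, but the reagent and antibody controls share those treatments, and the S2 and SARS-CoV spike groups also receive foreign protein. A general loading effect would not single out S1, so the result justifies moving on to mechanism.

First, measure surface HLA-E, classical HLA class I and the activating ligands MICA/B and ULBPs on loaded and control targets. In the co-cultures, compare CD107a on NKG2A-positive and NKG2A-negative NK cells within each donor. Suppression concentrated in the positive subset would support the hypothesis.

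Then test causation by blocking NKG2A, with an isotype control, or by deleting HLA-E in the targets. Apply the same intervention to control targets, since removing this brake can raise killing generally. The informative outcome is that the gap between S1 and control targets closes. If it does, screen candidate S1 peptides for HLA-E stabilization and NK inhibition. If it does not, follow any changes in the other ligands and test whether conditioned medium transfers the suppression.

Finally, once a pathway is identified, test whether it also operates with full-length SARS-CoV-2 spike in primary airway cells, which would show how far the finding extends beyond an isolated subunit in one cell line.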